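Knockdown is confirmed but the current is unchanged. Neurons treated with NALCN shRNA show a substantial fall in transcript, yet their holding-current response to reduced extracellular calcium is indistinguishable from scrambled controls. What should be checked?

Most likely, functional protein persists in the cells you patch. Check in this order:

1. Were the recorded neurons transduced? Bulk transcript can't tell you, so patch reporter-positive cells.
2. Has the protein had time to turn over? Try 10 to 14 days after transduction, with a blot if you have a validated antibody.
3. Is the response really sodium leak? It should persist in TTX and largely disappear with NMDG replacing sodium or with 10 µM gadolinium. If it survives NMDG, suspect another conductance. Neither test proves NALCN, and a leaky seal can pass both, so check seal quality too.
4. Could you detect a partial loss? Compare pA/pF and see whether the confidence interval excludes a halving.

If all pass, try a second hairpin or CRISPR knockout. A response surviving verified knockout points to another channel, such as TRPM7.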